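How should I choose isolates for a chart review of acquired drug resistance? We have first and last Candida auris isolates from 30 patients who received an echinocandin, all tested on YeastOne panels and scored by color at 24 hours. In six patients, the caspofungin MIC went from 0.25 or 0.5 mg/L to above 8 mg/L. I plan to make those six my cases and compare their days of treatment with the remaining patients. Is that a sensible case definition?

It could put patients in the wrong group. A color score above 8 mg/L means only that every caspofungin well was pink. Wild-type C. auris sometimes does this despite being inhibited, because the indicator tracks metabolic activity. Some of your six may have acquired nothing, which would distort any association with treatment length.

Retest those pairs. Whenever the caspofungin row is wholly pink at 24 hours, view it with a magnifying mirror and find the lowest concentration where growth falls to about half that in the drug-free well. Use that as the MIC and label how it was read. Keep "above 8" only where growth never falls that far.

Next, go through the anidulafungin and micafungin color readings for all 30 pairs. A value over 0.25 mg/L for either drug should prompt FKS1 sequencing of both isolates, and may reveal cases among your intended controls. Define cases by confirmed change.

The cutoff is a screen with a thin evidence base, and scoring growth is off-label, so include known mutants and wild types and blind your readers.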